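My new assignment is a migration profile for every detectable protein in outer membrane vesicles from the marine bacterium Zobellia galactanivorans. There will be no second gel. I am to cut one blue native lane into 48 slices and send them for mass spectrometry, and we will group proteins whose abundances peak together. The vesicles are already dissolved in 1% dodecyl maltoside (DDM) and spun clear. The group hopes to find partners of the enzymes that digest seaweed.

The spectrometer cannot restore a separation that the gel never achieved. If proteins smear through many slices, unrelated profiles will overlap and true partners will lack a shared peak. Cleared vesicle extracts can behave this way, possibly owing to solubilised lipid, which I would not expect respinning or desalting to remove.

So my effort belongs upstream. I will make 400 µl of extract up to 4 ml with cold native sample buffer containing 0.5% DDM, then take it down to 400 µl over a 100 kDa regenerated cellulose membrane. I will try 3,000 × g in bursts, mixing gently between them. That pore size should hold complexes without piling up detergent micelles. After a fresh protein assay, I will add G-250 to roughly 0.125% as I load.

Evidence for this wash is slim, so before booking instrument time I will stain equally loaded washed and unwashed lanes. I want sharper bands, no sign of complexes splitting and none of my enzymes in the flow-through. If the unwashed lane is already crisp, I can skip washing.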